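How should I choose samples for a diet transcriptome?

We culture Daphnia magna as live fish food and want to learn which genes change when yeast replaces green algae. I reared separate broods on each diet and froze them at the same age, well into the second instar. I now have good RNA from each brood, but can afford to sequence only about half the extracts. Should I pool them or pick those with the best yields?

Keep the extracts separate, and choose broods from both diets that match in molt phase. Run RT-qPCR on an aliquot of each for chitin synthase 1 (kkv) and neverland1 (nvd1), normalize to stable reference genes, and submit sets with similar levels. Both transcripts climb as a molt approaches.

Equal age does not ensure equal progress through an instar. Should yeast-fed broods run behind, genes that rise before molting will seem suppressed by yeast. Picking by yield ignores this, and pooling conceals it permanently.

The prescreen is sensible but untested, and the markers come from D. pulex, so verify the match afterward by displaying them on a PCA of your 500 or so most variable genes. If sub-stages emerge, compare diets only inside those with replicates of both, and say what you left out.

Next, call the first principal component of the two markers' variance-stabilized counts "phase", and compare `~ phase + diet` with `~ phase` by likelihood ratio. This requires overlapping scores. It also removes dietary effects that act through timing, so examine those using the qPCR values from all broods.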